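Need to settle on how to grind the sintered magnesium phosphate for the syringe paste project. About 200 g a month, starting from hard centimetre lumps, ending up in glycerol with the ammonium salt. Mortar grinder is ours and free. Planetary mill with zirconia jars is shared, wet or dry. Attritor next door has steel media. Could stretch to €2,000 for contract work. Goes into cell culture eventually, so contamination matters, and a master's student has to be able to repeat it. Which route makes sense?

I'd use our mortar grinder for the coarse step and finish dry in the zirconia planetary mill. The mortar grinder alone tends to give a broad size distribution, the steel attritor risks iron and chromium in the cultures, and 200 g a month is too little to justify contract milling.

First I'll crack the lumps inside thick polyethylene bags and grind until everything passes 500 µm, checking that the grinding set is agate or ceramic. A reasonable start for a 250 ml jar is 50 to 70 g of powder and about 250 g of 10 mm zirconia balls at 250 rpm, properly counterbalanced, in five-minute bursts with cooling pauses. That makes three or four jar loads a month.

On the first run I'll sample at 5, 10, 20 and 40 minutes and measure size by laser diffraction in isopropanol. My provisional target is a median of 10 to 20 µm, passing a 63 µm nylon sieve. I'll choose the shortest time that gives good extrusion and setting. Milling everything to a few microns can stiffen a glycerol paste and make it set to dittmarite instead of struvite, probably because less water gets in. The student then gets fixed masses, speed and time, with sieve yield as the routine check.

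If extrusion is too hard, I'll replace about a quarter of the magnesium phosphate with 3 to 4 µm powder to improve packing, at the cost of some struvite. For those fines, or if the powder cakes, I'll mill in dry ethanol or isopropanol with smaller balls and solvent-tight jars, accepting the extra drying step. Water is out because it hydrates the powder. If mill bookings become the bottleneck, mortar grinding with repeated sieving may do for a wide cannula. The ammonium salt gets ground separately, and both powders go in a desiccator.

The shared jars are probably the biggest contamination risk, so I'll clean them with quartz sand, wash them and discard a small first charge of our own powder. The €2,000 is best spent on ICP analysis before and after milling, covering zirconium, yttrium and other users' metals, with the rest going towards dedicated balls and a jar.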